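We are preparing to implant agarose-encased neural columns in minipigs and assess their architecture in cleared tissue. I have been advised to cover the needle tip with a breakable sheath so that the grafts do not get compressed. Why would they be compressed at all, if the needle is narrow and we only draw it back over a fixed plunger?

The cause is unsettled. Brain tissue may enter the descending bore and squash the gel lengthwise. Loading and release friction are other candidates, which a sheath would not be expected to fix. In rats, open needles do occasionally compress these grafts, on the evidence of limited qualitative histology, so assume it is possible in minipigs. Sheathed rat grafts look uncompacted in sparse histology without paired controls. Cover your needle with heat-sealed tubing, slit the seal to weaken it, pull the tubing up to open it at depth, and retract both over the fixed plunger.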